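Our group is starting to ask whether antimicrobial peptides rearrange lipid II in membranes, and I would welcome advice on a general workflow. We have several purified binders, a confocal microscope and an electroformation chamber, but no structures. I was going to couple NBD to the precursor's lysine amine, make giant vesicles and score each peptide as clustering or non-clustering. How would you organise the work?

Build the workflow around lipid II labelled at the tip of its isoprenyl tail. Any of your peptides might use the stem, and modifying its lysine could then make a true clusterer score as negative. Prepare azido-lipid II enzymatically from omega-azido undecaprenyl phosphate, attach NBD-alkyne by copper-catalysed click chemistry, and compare treated and untreated vesicles at roughly 0.4 mol%. Support for this choice is limited, and tail binders could be disturbed instead. Therefore, check each verdict by atomic force microscopy using 1 mol% dye-free lipid II, with lipid II-free bilayers as controls.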